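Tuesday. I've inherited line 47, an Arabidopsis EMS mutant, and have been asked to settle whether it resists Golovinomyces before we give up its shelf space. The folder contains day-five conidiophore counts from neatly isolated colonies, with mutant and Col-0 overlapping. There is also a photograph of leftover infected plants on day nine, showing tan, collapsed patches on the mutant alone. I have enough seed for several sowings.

The dates bother me. The counts were taken on day five, and the only sign of damage comes four days later. Isolated colonies mean a low dose, which can make necrosis both slower and milder. If the tissue was still alive at harvest, the fungus had what it needed, and I could be looking at a false negative.

So what matters most is provoking the response early and counting after it has developed. I'll inoculate three-week-old mutant and Col-0 side by side at around 100 conidia/mm², with agar-coated coverslips between the pots to see what actually lands. Some plants will stay uninoculated, in case the patches arise by themselves.

I'll pencil in day seven for harvest. First, though, a pilot should tell me when lesions start at this dose, as I want to collect about three days afterward.

I need ten or more leaves per genotype, one per plant. I'll photograph them for green, yellow and brown area, then stain in trypan blue. The colonies will have run together, so my denominator has to be leaf area. Five random fields of 0.16 mm² make 0.8 mm², and each leaf's total of mature conidiophores divided by 0.8 gives conidiophores/mm². I mustn't nudge the stage away from dead or bare spots, since that could erase the very difference I'm seeking. Each plant is one replicate, and I'll repeat everything with another sowing.

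I still want a tray at about 1 conidium/mm², for hyphal lengths through day four and per-colony counts on day five. If that looks normal while late sporulation drops, I'll call it evidence of late-acting resistance, though it won't prove that cell death is responsible. If nothing differs, I'll check that lesions were established well before harvest before believing it.

The recipe rests on just one mutant and changes dose, day and unit together. To untangle those, I can score 1, 20 and 100 conidia/mm² by area on days five and seven, comparing genotypes within each combination.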